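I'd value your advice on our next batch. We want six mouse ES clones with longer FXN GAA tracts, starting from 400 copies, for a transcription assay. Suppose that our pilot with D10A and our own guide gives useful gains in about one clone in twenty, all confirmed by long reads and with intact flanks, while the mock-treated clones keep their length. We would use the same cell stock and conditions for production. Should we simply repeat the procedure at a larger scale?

Yes, on that result you should keep your nickase. The usual reason to start with wild-type Cas9 is that, in mouse ES cells, an adjacent nick gives no detectable expansions at a 400-copy FXN tract, whereas a cut lengthens it in a few percent of clones. But results differ between labs, which is why you should check in your own cells. A mock-controlled, sequence-confirmed pilot is exactly that check. You needn't know why your guide works to use it, and cutting would add a risk of flanking indels.

1. Hold the guide, cell stock and electroporation settings constant, and include a mock again.
2. Pick about 200 colonies. At one in twenty, you would expect about ten hits, giving some margin over the six you need.
3. Size them by PCR next to the parent, leaving failed reactions unscored.
4. Verify longer alleles and their flanks by long-read sequencing, and subclone any mixed colonies.

Go ahead with D10A and freeze the six best clones for your assay.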